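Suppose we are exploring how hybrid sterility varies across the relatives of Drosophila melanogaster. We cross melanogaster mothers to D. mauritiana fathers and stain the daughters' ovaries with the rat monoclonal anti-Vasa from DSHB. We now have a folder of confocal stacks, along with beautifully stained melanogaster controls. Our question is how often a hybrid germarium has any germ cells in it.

Can we simply count the dark tips? A related hybrid shows why we should wait. This antibody detects Vasa from melanogaster but not from simulans, and daughters of those two species show only simulans Vasa until after stage 3. Their germaria can therefore be full of germ cells and remain unstained. That pattern is known only qualitatively, from one cross, and it does not establish what happens with mauritiana. It does show that carrying an allele is no guarantee of detecting its product at the stage you score.

So we stain again, this time with an antibody that we have verified on germaria of both melanogaster and mauritiana. That reagent supplies our count. We adjust imaging on the hybrids and include the monoclonal alongside it, asking what fraction of the positive germaria the monoclonal overlooks. Where both are dark, we look for spectrosomes and fusomes with alpha-spectrin and identify somatic cells with Traffic jam. Our answer is occupied germaria divided by germaria examined, accompanied by the antibody's identity and our criteria for including ovaries.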